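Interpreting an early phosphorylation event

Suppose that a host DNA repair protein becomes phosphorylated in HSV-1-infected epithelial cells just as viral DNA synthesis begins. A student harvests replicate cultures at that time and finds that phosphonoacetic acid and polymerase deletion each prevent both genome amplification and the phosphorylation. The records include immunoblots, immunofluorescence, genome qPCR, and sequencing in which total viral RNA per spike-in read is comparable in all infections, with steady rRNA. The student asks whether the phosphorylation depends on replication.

The usual first move is to compare the blocked infections with wild type and infer dependence from the lost response. Here that reasoning is sound.

It becomes unsafe when a block also sharply lowers total viral RNA, as commonly happens later in infection. A response driven by the amount of expression can then vanish too, and one needs a nonreplicating but strongly transcribing virus, such as an ICP4 mutant, to tell the explanations apart. In this early harvest, however, the blocked infections already contain as much viral RNA as the inducing infection. Because the comparison uses spike-ins, differences in host shutoff have not created the match.

The analysis therefore proceeds normally. Divide the phosphorylated signal by the total amount of that protein, express each value relative to mock, and compare conditions across replicates. Show the genome measurements alongside, and check that immunofluorescence agrees with the blots.

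Report that, at this time and in these cells, the evidence supports dependence on viral DNA synthesis or on something that follows from it. Identifying the immediate trigger is a separate experiment.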